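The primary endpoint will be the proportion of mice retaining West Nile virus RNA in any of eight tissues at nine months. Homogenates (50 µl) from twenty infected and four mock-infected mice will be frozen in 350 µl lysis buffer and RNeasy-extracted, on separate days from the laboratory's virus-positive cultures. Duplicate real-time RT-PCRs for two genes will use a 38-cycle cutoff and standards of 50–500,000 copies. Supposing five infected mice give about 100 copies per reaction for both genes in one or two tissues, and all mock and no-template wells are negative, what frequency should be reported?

RT-PCR responds to target sequence whatever its origin, so stray viral RNA could mimic persistence. To explain this result, contamination would have to deliver about 100 copies per reaction of both targets to tissues from five infected mice while sparing all 32 mock tissues and every no-template well. Four mocks cannot exclude sporadic transfer, but cultures are handled on separate days, and no tissue is rich enough in virus to be a likely source. Agreement between two genes also argues against carryover of a single amplicon. Contamination is therefore an unlikely explanation.

Sensitivity is the other consideration. The signals lie within the standard range, at twice its lowest point, so they are unlikely to be cutoff noise. Small aliquots could still miss scarcer or patchy RNA, which makes this a frequency of detectable RNA.

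The frequency to report is 5 of 20 infected mice, or 25% (exact 95% confidence interval about 9 to 49%), with detectable West Nile virus RNA in at least one of eight tissues at nine months, against 0 of 4 mocks. This does not establish that infectious virus remains.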